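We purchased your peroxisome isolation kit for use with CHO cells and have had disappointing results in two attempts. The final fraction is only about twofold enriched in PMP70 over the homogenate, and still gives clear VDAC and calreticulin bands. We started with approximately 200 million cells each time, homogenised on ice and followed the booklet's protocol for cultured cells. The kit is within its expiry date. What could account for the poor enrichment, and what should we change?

I'm sorry the preps have been disappointing. The likeliest cause is carryover of mitochondria and ER at the gradient step. Cultured cells have far fewer peroxisomes than liver, so the band may be invisible and easily collected with its neighbours. Some VDAC and calreticulin is normal, but twofold enrichment is low.

Next time, collect the whole gradient in 10 to 15 fractions and blot for PMP70, catalase, VDAC and calreticulin, alongside equal proportions of each earlier pellet and supernatant. If PMP70 peaks below the contaminants, simply pool more narrowly. If they overlap, remove more mitochondria beforehand with two ten-minute spins at 2,000 to 3,000 g, resuspend the crude peroxisome pellet gently but completely, and split it between two gradients. Check the layer dilutions and use minimal braking.

Homogenisation is the other suspect. Abundant PMP70 in the first pellet means unbroken cells, while mostly soluble catalase suggests ruptured peroxisomes. Monitor with trypan blue, stop at about 80% breakage, and always use fresh cells. If the profile is good but the yield is tiny, scale up to around 500 million cells.

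Should overlap persist, try a continuous 20–40% iodixanol gradient, or immunocapture if you need high purity. Please send us the blots, lot number and rotor details if you'd like us to review the run.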